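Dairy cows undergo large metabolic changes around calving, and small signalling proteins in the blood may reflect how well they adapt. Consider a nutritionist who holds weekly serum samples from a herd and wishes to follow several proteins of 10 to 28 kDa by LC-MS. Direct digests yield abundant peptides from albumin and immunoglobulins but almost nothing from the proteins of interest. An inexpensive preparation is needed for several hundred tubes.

The natural first attempt is to dilute the serum in buffer and add an equal volume of acetonitrile. This seems gentle, yet it fails in two ways. Abundant proteins precipitate over roughly 50–60% solvent, so much albumin remains. Meanwhile, the added salt lowers the percentage at which small proteins become insoluble, and raising the solvent then removes both groups.

Pure water preserves a gap between the groups at about 60–65%. The acetonitrile required is the aqueous volume × f/(1 − f), where f is the final fraction. Thus 80 µL of serum plus 80 µL of water takes 240 µL for 60%. The mixture is bath-sonicated at 20 °C and centrifuged at 12,000 × g, for 10 minutes each, and the supernatant is vacuum-dried. Acetonitrile is itself a partial denaturant, so urea is unnecessary and may keep albumin from precipitating.

Transfer to cattle must be verified. Both fractions from a 45–70% series, at five-point intervals, are stained for bulk protein and immunoblotted for each target. The lowest successful percentage is chosen, with more water tried if all fail. Recovery is measured with intact proteins added before and after precipitation.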